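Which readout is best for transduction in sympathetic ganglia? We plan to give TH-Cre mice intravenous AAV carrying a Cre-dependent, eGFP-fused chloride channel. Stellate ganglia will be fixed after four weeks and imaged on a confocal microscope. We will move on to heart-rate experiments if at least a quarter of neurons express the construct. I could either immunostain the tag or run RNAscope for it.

Best answer: Your decision rests on a yes-or-no call for every cell, made on a marker that may be present in small amounts. Such calls tend to fail in one direction. Weak positives sink into the background, while a threshold strict enough to exclude negatives discards them too.

The precedent is tagged GluCl, which can be too dim for reliable antibody counts in dorsal root ganglia after intrathecal AAV. Poor accumulation of the channel fusion is the probable reason, though the evidence is thin. Your route may yield more protein, but if it doesn't, an adequate preparation could appear to miss your one-quarter mark.

I would use RNAscope, since detecting the tag's mRNA avoids relying on protein levels. Keep imaging settings constant, outline about 300 neurons per mouse, and accept those brighter than the negative-control probe's mean plus two standard deviations. Give Cre-negative mice the same virus to measure leak. To learn whether staining would suffice, try it on neighbouring sections, where it should show distinct positives in matching numbers before you trust it.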